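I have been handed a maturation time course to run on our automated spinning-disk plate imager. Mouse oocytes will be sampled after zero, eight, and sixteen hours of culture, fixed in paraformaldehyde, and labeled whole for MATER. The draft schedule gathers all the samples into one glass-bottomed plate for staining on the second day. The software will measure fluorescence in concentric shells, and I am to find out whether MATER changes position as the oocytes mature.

These shell intensities will arise from two histories: what happened in the living oocyte, and what happened between fixation and staining. On this schedule, my earliest samples wait longest. A night in buffer can give paraformaldehyde-fixed oocytes a spurious rim of MATER, so I could mistake unequal storage for inward movement during maturation. Putting everything in primary overnight would just encourage rims in every well. The imager will faithfully record either mistake.

I therefore need to stain each sample as soon as it is taken, or stagger the cultures so they finish together. Each sample gets 4% paraformaldehyde for 30 minutes, a wash, and 0.5% Triton X-100 for 30 minutes. Next come three washes of five minutes in PBS with 1% BSA and 0.5% normal serum, followed directly by one hour of primary at room temperature. I then wash, add secondary for an hour at room temperature, wash, and mount. The evening sample can rest overnight in buffer at 4 °C, provided its primary step is finished.

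I will have the software use unsaturated equatorial planes, mask any nucleus, and divide the outer shell's mean intensity by the interior mean. I can compare that against a few hand-drawn profiles. My zero-hour germinal vesicle cells should land around one, though I should not assume that for later stages.

Reports from other groups do not all agree, and I have little basis for predicting how large the bias will be. I will add wells of matched oocytes that deliberately wait overnight before staining. If their ratios exceed those of their promptly stained partners, the wait is creating signal patterns of its own. An ordinary-looking tubulin channel would not reassure me, since tubulin largely escapes the problem. Before claiming cortical accumulation at any stage, I want to see it in cryosections too.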